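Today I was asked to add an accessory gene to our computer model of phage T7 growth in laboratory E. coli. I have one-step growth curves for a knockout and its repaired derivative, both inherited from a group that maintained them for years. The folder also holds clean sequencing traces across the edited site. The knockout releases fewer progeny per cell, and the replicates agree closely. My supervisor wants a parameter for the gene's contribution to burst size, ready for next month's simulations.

I could divide one burst size by the other and be finished by lunch. But that ratio describes two stocks, and the model would treat it as the effect of one gene. What tells me that the rest of their genomes agree? So far, only the labels do.

Years of propagation and plaque picking give variants time to arise and become fixed, and give people time to confuse tubes. Viral pairs from good laboratories can be correct at the edit yet a dozen or more protein changes apart, although that scale may not carry over to T7. Such changes could create my ratio, inflate it or shrink it. The replicates would agree regardless.

So I first need whole-genome sequences from the very lysates behind these curves, plus the parent if we have it, without needless regrowth. I will map everything to one reference, confirm the knockout's boundaries, and search for substitutions, indels, large deletions and foreign sequence. I will note any repeats that the reads cannot resolve.

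For every variant, I will record its coding effect and divide supporting reads by total reads at the site. A middling frequency would suggest a mixed lysate. Then comes the deciding comparison: does the repaired phage have essentially all the knockout's near-fixed variants outside the repair? Variants in both cannot alone account for the gap. Long lists unique to each would make me doubt that one came from the other.

If the edit is the sole difference, I can fit the parameter, bearing in mind that the edit may disturb adjacent or overlapping genes. Curves from a sequenced, matching parent would do equally well. If there are other differences, I will request new curves from a pair rebuilt from one clone and resequenced, or from independent knockouts alongside several intact strains.

Meanwhile, I will log the ratio as a difference between stocks, noting that only the target was checked and other mutations remain possible.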